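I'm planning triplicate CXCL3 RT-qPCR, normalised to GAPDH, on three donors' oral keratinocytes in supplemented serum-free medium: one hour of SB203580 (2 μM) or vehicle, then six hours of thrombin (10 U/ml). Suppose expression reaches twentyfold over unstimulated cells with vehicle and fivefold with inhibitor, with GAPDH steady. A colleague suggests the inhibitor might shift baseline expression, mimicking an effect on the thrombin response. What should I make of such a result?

The telling detail is how small the baseline is compared with the drop. If unstimulated expression is one unit, thrombin takes it to twenty and the inhibitor removes fifteen. Even abolishing basal expression would subtract only one unit. The amount added by thrombin therefore falls from nineteen units to between four and five if the baseline drops, and to less if the baseline rises.

Some shift is plausible, since supplements in the medium can sustain a little p38 activity, and p38 helps stabilise chemokine transcripts. For fold induction to be unchanged, though, the inhibitor would have to cut resting expression fourfold as well. Even then, thrombin would be producing far less CXCL3 message, and it would mean that basal and stimulated expression share a requirement for the pathway. You would need inhibitor-only wells to claim that the effect is selective for stimulated cells, but the reduction itself does not depend on them. Steady GAPDH argues against a normalisation artefact or gross toxicity, and 2 μM is a conventional concentration for inhibiting p38.

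If the pattern holds in each of your three donors, with the triplicates averaged within donor, conclude that SB203580 cuts thrombin-induced CXCL3 mRNA accumulation by roughly 75 to 80%. That supports a substantial contribution from p38 signalling.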